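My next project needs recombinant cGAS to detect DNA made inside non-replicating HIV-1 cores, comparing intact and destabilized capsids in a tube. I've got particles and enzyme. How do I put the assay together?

I'd run it in stages: make DNA inside stable cores, split the reaction and break the capsids in one portion, then add cGAS and measure 2′3′-cGAMP. Destabilizing from the start reduces DNA synthesis, which confounds the comparison.

First, DNase-treat the intact particles and wash thoroughly, because leftover transfection plasmid activates cGAS. As a starting point, incubate particles at about 50 nM CA in 20 mM Tris pH 7.5 to 8, 100 to 150 mM NaCl, 2 to 3 mM free magnesium, 40 to 80 µM IP6, 50 µM each dNTP, 0.5 mg/mL BSA and 10 to 15 µg/mL melittin. Allow 8 to 16 hours at 37°C, including an earlier time point initially because cores can open as synthesis finishes. Titrate melittin once with and without IP6, and choose a dose where late DNA is abundant but strongly IP6-dependent. Below roughly 2.5 µg/mL, synthesis can proceed without added IP6, possibly because leftover membrane protects the core.

Add 10 µM efavirenz to stop synthesis, then split into vehicle, lenacapavir (try 0.1 and 1 µM) and maximum-exposure arms. Give the drug 30 to 60 minutes. For maximum exposure, heat an aliquot enough to break the cores without melting the DNA, around 60 to 65°C for 10 minutes, and cool it. Add roughly 100 nM cGAS, 1 mM each ATP and GTP, and another 2 mM magnesium. Take samples at 1, 2 and 4 hours at 37°C, heat-stop, and read by cGAMP ELISA. Measure late DNA by qPCR in every arm so you can compare cGAMP per copy.

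Include no-cGAS, no-dNTP and efavirenz-from-the-start controls. Before spending particles, titrate long dsDNA into the complete buffer, with and without lenacapavir. This tells you whether your expected DNA yield is detectable, which is the likeliest obstacle. If it isn't, increase particle input or cGAS incubation time, or lower the salt during detection, since human cGAS is salt-sensitive. Run the same check with and without melittin, which can inhibit the cGAS step above about 25 µg/mL.

You should see little cGAMP with intact cores and more after disruption. If the intact signal is high, shorten the synthesis, raise IP6 and avoid vortexing. For confirmation without a drug, lower IP6 after synthesis or compare the hyperstable CA mutant E45A, normalizing to DNA in each case.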